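Dear student,

A crystallographer who sees an ill-fitting trifluoromethyl group may assume that it is merely disordered. Usually it is. But during weeks of crystal growth in wet solvent, that group can occasionally become a carboxylic acid, by an uncertain mechanism, so the model describes a compound that is no longer there. Any slow preparation gives its subject time to become something else, which brings me to your project.

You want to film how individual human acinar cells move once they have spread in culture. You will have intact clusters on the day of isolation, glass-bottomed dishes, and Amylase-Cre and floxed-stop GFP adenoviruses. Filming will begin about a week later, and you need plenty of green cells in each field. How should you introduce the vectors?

Delivery, like crystal growth, takes time, and an unprotected starting state erodes as that time passes. Your parent compound is the acinar cell, and its conversion product is the duct-like cell that it rapidly becomes at 37°C. As the amylase promoter falls silent, arriving vectors produce less Cre, and cells that you wanted to film remain invisible.

The chemist can try growing crystals faster. You have another option, which the analogy could not have told you: cold keeps human acinar cells differentiated while adenovirus still transduces them, so you can afford a long exposure.

On isolation day, wash the clusters twice in PBS and suspend them in cold, serum-free Advanced RPMI. Add each virus at a multiplicity of 100 and leave them at 4°C for a full night. Then wash, plate with 5% serum and give them five days at 37°C. Expect nearly 30% to glow, more than after a warm night.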